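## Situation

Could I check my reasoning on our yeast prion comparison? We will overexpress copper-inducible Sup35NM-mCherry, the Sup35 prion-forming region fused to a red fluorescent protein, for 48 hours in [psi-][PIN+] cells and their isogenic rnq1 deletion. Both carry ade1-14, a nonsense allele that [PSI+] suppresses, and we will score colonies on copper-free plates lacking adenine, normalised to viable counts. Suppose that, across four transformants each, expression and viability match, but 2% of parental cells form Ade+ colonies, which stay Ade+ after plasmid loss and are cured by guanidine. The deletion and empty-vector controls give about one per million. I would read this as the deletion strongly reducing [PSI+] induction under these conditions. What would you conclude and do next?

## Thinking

Two percent against one per million is about a twenty-thousandfold difference, so an alternative explanation has a lot to account for. Could the parental colonies be something other than [PSI+]? Revertants and suppressor mutations also give Ade+ growth, but guanidine wouldn't cure them. Continued overexpression could sequester Sup35 and cause readthrough without a heritable prion, especially as the copper promoter is leaky, but that wouldn't survive plasmid loss. Pre-existing [PSI+] cells should have appeared in the empty-vector control too.

Could the deletion merely look uninducible? Less fusion protein would do that, but expression matches. General toxicity is covered by matched viability and your normalisation, and four transformants make a peculiar plasmid clone unlikely. Viable counts could miss the selective loss of a small prion-bearing fraction, so I would also ask whether the deletion can maintain and report [PSI+]. Here I am relying on established yeast biology: Rnq1 is dispensable for propagating [PSI+] and for its suppression of ade1-14. That explanation has little going for it.

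The remaining question is whether your wording claims too much. Rnq1 is the protein that normally forms [PIN+], so deleting the gene removes both the protein and its prion state. That would matter if you were proposing a separate function for soluble Rnq1. You are only saying that the deletion reduces induction, and loss of [PIN+] seeding is the expected route to that effect. Likewise, the rare Ade+ colonies in the deletion may be mutants, but that would only make the true reduction larger, and you haven't claimed that induction is abolished.

I am very confident in your reading. The rnq1 deletion strongly reduces de novo [PSI+] induction under these conditions, bringing Ade+ frequency down to the empty-vector background, consistent with the known requirement for [PIN+]. I would write it up with the frequencies, plasmid loss and curing results you already have, and move on to your next question. This conclusion needs no further experiment.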